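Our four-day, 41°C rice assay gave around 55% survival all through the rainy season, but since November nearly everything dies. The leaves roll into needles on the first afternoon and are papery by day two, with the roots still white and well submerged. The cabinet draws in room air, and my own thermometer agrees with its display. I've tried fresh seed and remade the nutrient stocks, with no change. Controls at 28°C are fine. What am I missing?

You're most likely missing humidity. Your cabinet heats whatever air the room supplies, and that became drier when the rains ended. Air at 28°C and 80% relative humidity falls to about 40% at 41°C, whereas air at 22°C and 40% falls to about 14%. Rapid rolling above healthy roots fits leaves losing water faster than it can be replaced, while controls at 28°C face much less demand.

Test it with two tubs side by side, one open and one under a tall, loosely vented clear cover, with a temperature and humidity logger at leaf height in each. If the covered leaves stay flat through the first afternoon, you have your answer.

To restore the assay, use the cabinet's humidity control if it has one. Otherwise reduce the air intake and add wide pans of water with cloth wicks, or humidify the room. Start near 40 to 50% at 41°C and adjust until your reference line is back around 55% survival. Covers are a good fallback, but may rescue nearly everything, so try four, five and six days to reset the dose.

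If humidity doesn't help, check whether cooler nursery conditions since November are giving you smaller, less acclimated seedlings, and raise them at a steady 28°C to the same leaf stage. From now on, log humidity with every run.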